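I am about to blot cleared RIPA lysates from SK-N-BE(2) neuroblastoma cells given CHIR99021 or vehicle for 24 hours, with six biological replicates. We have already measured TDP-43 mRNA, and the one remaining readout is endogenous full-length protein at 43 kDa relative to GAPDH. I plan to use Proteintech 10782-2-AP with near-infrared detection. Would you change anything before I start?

Go ahead with that antibody. Abcam ab57105 becomes the better starting choice when you need the endogenous 35 kDa fragment, which 10782-2-AP can miss despite immunogen overlap, masking a drop of over half after GSK3 inhibition. Laboratories differ on that point, so compare the two if you ever study the fragment. Your only readout is full-length protein, which either antibody detects well. Use an anti-rabbit secondary, keep the bands unsaturated and subtract local background. Then divide the 43 kDa signal by GAPDH and express it relative to vehicle.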